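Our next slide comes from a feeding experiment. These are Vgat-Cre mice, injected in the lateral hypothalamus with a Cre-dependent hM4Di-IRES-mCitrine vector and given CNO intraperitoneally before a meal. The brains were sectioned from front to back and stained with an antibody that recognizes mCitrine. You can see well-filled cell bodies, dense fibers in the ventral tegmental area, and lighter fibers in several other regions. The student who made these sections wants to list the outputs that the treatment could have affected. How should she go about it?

Start by asking what the antibody is following. When the fluorescent protein is fused to the receptor, you see where the receptor accumulates. Some axons may hold too little to show up, yet a systemic drug can still reduce their output by acting at the cell body. In that case your list could come out too short.

Now look at her construct. It contains an IRES, so mCitrine is translated as a separate protein. It spreads through the cytoplasm independently of receptor trafficking. She already has an unfused reporter, and she can go ahead with ordinary tracing.

First, she maps the cell bodies in every mouse and records any spread beyond the lateral hypothalamus, because those neurons contribute axons too.

Second, she aligns the sections to an atlas and outlines the regions using anatomical landmarks.

Third, she images identically stained sections at fixed settings. Tissue without the reporter tells her what background looks like.

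Fourth, she examines each labeled region at high magnification. Branching fibers with varicosities suggest a terminal field, whereas smooth, parallel fibers may just be passing through.

Fifth, she measures the fraction of each region covered by labeled axons, averages within each mouse, and reports how consistently each target appears across mice. The lightly labeled targets stay on the list, since their parent cell bodies met the drug as well.

She can then write that the transduced neurons densely innervate the ventral tegmental area, name the lighter targets, and describe all of those outputs as potentially affected. As with any tracing, the very faintest fibers may escape detection. And if she later wants to know how much release fell at a particular target, she will have to measure it with and without CNO. But for the list she wants today, these sections will do the job.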